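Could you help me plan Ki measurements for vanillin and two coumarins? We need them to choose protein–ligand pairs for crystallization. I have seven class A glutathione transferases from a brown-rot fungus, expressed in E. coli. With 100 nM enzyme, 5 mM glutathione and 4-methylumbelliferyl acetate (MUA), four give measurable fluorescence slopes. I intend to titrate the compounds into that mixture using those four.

Bring all seven back, and measure your inhibition constants without glutathione. Fungal class A isoforms can cleave MUA slowly in its absence. Adding it stimulates some and pushes others below detection, probably because MUA uses a ligand site overlapping the glutathione site. The three you would drop may be well worth crystallizing.

1. Raise the enzyme to 2 µM, with 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. At 100 nM you could easily miss the slow reaction.

2. Test each protein at zero and 5 mM glutathione, with an enzyme-free blank for each, as glutathione also cleaves MUA.

3. Record fluorescence each minute for an hour (excitation 355 nm, emission 460 nm). Without glutathione, expect a few to a few tens of micromolar product. Keep any isoform whose initial slope clearly beats its blank in either condition.

4. Check a mock purification for E. coli esterase, and confirm that product exceeds the enzyme concentration. Titrate glutathione wherever it seems to abolish activity, since a raised blank can conceal a weak rate.

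5. Fit kcat and Km over 10–800 µM MUA in both conditions. Glutathione can raise both, masking its effect at a single concentration.

6. Without glutathione, vary MUA (S) up to 500 µM and ligand (I) up to 10 mM. Obtain Ki by comparing the competitive fit, v = Vmax·S/[Km(1 + I/Ki) + S], with the noncompetitive fit, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Use product standards to check your compounds for quenching and intrinsic fluorescence.

7. Where glutathione does not compete with MUA, you may be probing another site. Try displacing 8-anilino-1-naphthalenesulfonate (3 µM protein, excitation 385 nm, emission 475 nm), after confirming that glutathione displaces it. Some isoforms suit neither probe.

The site overlap is inferred from kinetics in few fungi, so treat binding locations as provisional until you have structures.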